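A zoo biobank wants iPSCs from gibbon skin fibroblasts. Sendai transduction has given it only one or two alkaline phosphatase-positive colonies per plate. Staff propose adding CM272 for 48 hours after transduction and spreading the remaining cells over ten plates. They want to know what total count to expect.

Colonies arise from cells that retain the vector, so total yield equals plates × cells per plate × fraction retaining vector × conversion probability.

CM272 can improve conversion. However, it induces interferon genes in human fibroblasts, which may stop Sendai RNA replication and drive retention to zero. Ten plates then yield nothing, just as one would.

Budget from untreated plates and omit the drug, or try it with episomal plasmids. The human evidence is sparse, and applying it to gibbons is precautionary. Check spare treated cells for rising OAS1, MX1 and MX2 expression.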